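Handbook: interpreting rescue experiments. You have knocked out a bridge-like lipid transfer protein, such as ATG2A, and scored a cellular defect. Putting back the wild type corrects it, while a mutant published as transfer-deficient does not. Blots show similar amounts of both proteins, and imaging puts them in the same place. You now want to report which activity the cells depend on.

Such data can arise in two ways, because these proteins both hold membranes together and move lipid between them. A well-expressed mutant can reach one membrane yet fail to capture the second. Several transfer-deficient ATG2A mutants reportedly tether poorly, although the evidence is one unquantified in vitro observation.

1. Look for tethering data on your exact mutant under relevant conditions. Bulk transfer data cannot substitute, because weak tethering also lowers transfer.
2. If there are none, compare how purified mutant and wild type capture fluorescent liposomes onto bead-bound membranes. Titrate both, since saturation hides defects, and include a no-protein control to reveal unaided binding.
3. Measure transfer with matched lipids, vesicle sizes and binding partners, so that the assays are comparable.
4. Claim support for a transfer requirement only if tethering survives while transfer and rescue are lost. Extra clones cannot separate the activities, because each carries the same mutant.
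5. If tethering is impaired or untested, write: "The failed rescue is consistent with a requirement for lipid transfer, although impaired tethering cannot be excluded."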